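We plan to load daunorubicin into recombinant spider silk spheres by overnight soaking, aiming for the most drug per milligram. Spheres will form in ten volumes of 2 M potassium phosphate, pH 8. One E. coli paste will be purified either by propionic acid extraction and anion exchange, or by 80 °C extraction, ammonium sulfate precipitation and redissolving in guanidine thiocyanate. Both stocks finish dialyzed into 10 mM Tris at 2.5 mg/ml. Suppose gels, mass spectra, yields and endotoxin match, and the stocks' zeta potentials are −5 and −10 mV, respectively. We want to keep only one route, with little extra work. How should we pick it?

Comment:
Daunorubicin is largely cationic near neutral pH, so we are tempted to take the −10 mV stock. But a 5 mV difference is slight for a measurement on dissolved protein, and the drug will meet spheres that have been salted out and washed. Their capacity also depends on internal packing and accessible hydrophobic sites, which the stock's potential cannot rank.

Could either route have altered the silk chemically? Acid can cleave chains and heat can deamidate them, but matching gels and mass spectra argue against extensive damage. Leftover thiocyanate clings to protein and might explain the extra negative charge, although dialysis, a huge excess of phosphate and washing should leave too little to bind much drug.

Nucleic acid is harder to dismiss. Anion exchange strips it out, whereas hot extraction releases it, and fragments can follow the protein through precipitation and dialysis. Our protein and endotoxin checks would miss that. Since daunorubicin intercalates, contamination could both make a stock more negative and flatter its loading, though it would take more than a trace.

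What concerns us most is that these treatments also set the silk's conformation. Guanidine thiocyanate dissolves existing assemblies, while propionic acid may leave a different population of folded chains and nuclei. Silk need not forget that history during dialysis, and 2 M phosphate precipitates it quickly enough to trap the difference. Identical chains could therefore give spheres of different density and capacity. That is a real risk, and we can't predict its direction.

We'll make three small sphere batches from each stock, wash them, soak them overnight in the same excess of daunorubicin, and measure drug extracted from the rinsed pellets per milligram of spheres. Our one precaution is a UV spectrum of each stock, so that an advantage accompanied by excess 260 nm absorbance isn't credited to silk. We'll keep the route that genuinely loads more, or the easier one if they tie. We're fairly confident these two days will settle it.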